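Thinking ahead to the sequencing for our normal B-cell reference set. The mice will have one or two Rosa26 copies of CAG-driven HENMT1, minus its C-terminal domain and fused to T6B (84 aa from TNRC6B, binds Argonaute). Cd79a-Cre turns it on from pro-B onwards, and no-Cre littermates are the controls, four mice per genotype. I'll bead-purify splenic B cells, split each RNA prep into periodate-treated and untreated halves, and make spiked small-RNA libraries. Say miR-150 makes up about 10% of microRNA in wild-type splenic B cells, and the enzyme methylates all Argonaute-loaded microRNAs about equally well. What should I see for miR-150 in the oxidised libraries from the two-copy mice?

If this reference turned out wrong despite good spikes and clean no-Cre oxidation, I would look at the cells themselves. T6B occupies the Argonaute surface that TNRC6 uses, so enough of it could weaken silencing and disturb development. Since miR-150 rises as B cells mature, I could be accurately sequencing an abnormal population.

How much would that take? The fusion would need to occupy most Argonaute persistently, whereas methylation needs only a transient visit and leaves a lasting mark. Two CAG-driven copies could compete somewhat, but efficient labelling doesn't imply saturation. T6B also leaves microRNA loading intact, and a partial bottleneck in the marrow would probably reduce splenic B-cell numbers more than it changed the profile of those that mature. I therefore think a large miR-150 shift is unlikely, and comparing untreated libraries across zero, one and two copies would expose one.

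Incomplete methylation would reduce recovery, but if it is equal across microRNAs, it cancels from their proportions.

I expect miR-150 to remain roughly 10% of microRNA reads in the two-copy oxidised libraries, close to its share in the untreated halves. Relative to methylated spikes, its recovery should track the fraction methylated, matching or exceeding that in one-copy mice and far exceeding the no-Cre background.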